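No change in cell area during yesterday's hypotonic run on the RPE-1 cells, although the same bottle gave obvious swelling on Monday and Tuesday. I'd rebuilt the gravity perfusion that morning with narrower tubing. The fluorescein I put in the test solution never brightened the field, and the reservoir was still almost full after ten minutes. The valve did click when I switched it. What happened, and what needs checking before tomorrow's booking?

The hypotonic solution almost certainly never reached the cells. The missing fluorescein and full reservoir both point to little or no flow, so the run says nothing about your cells' response.

The narrower tubing is the likeliest cause, since halving the bore cuts flow about sixteenfold at the same height. An airlock from the rebuild is next, followed by a kink, a closed stopcock or an unvented reservoir. The click only shows that the valve actuated, and thinner tubing may not sit properly in a pinch valve.

Today, disconnect the line at the chamber, open the valve and collect for a minute. A slow, steady drip means too much resistance, so shorten the line, raise the reservoir or refit the old tubing. If nothing comes, prime with a syringe. If that doesn't restore flow, open the connections from the reservoir downwards to find where it stops.

Aim for your previous flow rate, or roughly 1 to 2 mL per minute for a small chamber, and match the isotonic line. Then run fluorescein through a cell-free chamber, timing arrival and plateau and checking that the outflow keeps up. Letting solutions reach working temperature before priming reduces bubbles.

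If it still misbehaves tomorrow, gently pipette in an equal volume of warm water for a half-strength shock.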